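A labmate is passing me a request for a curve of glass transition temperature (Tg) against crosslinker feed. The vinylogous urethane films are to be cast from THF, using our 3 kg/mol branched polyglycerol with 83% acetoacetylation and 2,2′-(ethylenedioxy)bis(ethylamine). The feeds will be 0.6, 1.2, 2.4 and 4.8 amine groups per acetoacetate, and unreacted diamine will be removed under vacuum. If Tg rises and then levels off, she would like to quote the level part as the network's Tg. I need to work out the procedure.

The two highest feeds make me think of 1,3-diaminopropane. With this polymer, that diamine lowers Tg at 2.4 or more amine groups per acetoacetate, even after stripping and with nitrogen content that looks stoichiometric. But this request uses 2,2′-(ethylenedioxy)bis(ethylamine), or EDO, which gives a plateau in these very films. That holds whether the diaminopropane trouble comes from ring closure, ester cleavage or unlinked acetoacetates. The series can go ahead as requested, and the ordinary reading of the curve is right.

I'll start with four portions of polymer, each 83 mg dissolved in 9.6 mL of THF. At 0.05 M acetoacetate, that is 0.48 mmol per film.

EDO has two amine groups, so the amount I need is 0.48 mmol multiplied by the feed and divided by two. The four films therefore get 0.144, 0.288, 0.576 and 1.152 mmol. At 148.2 g/mol, those come to about 21, 43, 85 and 171 mg.

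I'll mix each portion with its diamine, pour it into a labeled 5 cm Teflon dish, and leave the THF to evaporate overnight at room temperature. The next morning, the films get 1 hour under vacuum at 85 °C to cure. Then I'll strip the unreacted EDO under vacuum at 150 °C. The usual time is 15–60 minutes, and I'll give all four the full hour.

For characterization, I'll record the routine infrared spectra, with the enamine bands at 1649 and 1597 cm⁻¹, and run DSC at 10 °C/min. Each Tg comes from the second heating.

I expect the 0.6 film to come out lowest, because it has too little amine to link every acetoacetate, and the curve to flatten once there is enough. I'll plot all four points and send her the plateau value as the Tg of the EDO network.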